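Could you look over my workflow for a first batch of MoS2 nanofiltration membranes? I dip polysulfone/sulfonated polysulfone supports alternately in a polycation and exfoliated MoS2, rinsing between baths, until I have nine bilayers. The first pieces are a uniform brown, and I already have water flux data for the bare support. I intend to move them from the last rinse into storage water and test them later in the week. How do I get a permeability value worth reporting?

A flux measured on that schedule could credit your coating with water that actually passed through exposed support. Electrostatic attraction may not hold a fresh film, and a coating that has never been dried can partly float off in storage.

After the last rinse, give the membranes 10 minutes at 60 °C, and only then immerse them. This probably draws the film into closer contact with the support. Do not dry them completely, because a dehydrated support loses its permeability. Expect to give up about a fifth of the permeability with a nanosheet polycation, and roughly twice that with a free polymer such as PDDA.

The adhesion evidence is only visual and covers one drying condition, so soak a dried and an undried piece and watch for brown film or bare patches.

Calculate permeability as volume/(area × time × pressure) for coated and bare supports, each with and without drying. Any loss beyond that of the bare support suggests MoS2 restacking. Report the dried membrane's value alongside steady-state polyethylene glycol rejection before and after storage, since flux alone cannot show that the coating is intact.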